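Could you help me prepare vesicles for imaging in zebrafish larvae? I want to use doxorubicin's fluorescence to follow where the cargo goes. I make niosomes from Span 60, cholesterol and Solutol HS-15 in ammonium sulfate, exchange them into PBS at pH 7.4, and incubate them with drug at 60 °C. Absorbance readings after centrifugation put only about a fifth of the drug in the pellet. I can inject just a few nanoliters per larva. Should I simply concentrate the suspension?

The detail that stands out is the 60 °C incubation, which suits rigid phospholipid liposomes. Your Span 60 membranes admit doxorubicin at room temperature, and heat appears to drain the gradient that draws it inside. PBS is the other likely limitation. Tris at pH 9 can roughly double measured entrapment, probably because more drug is uncharged and able to cross, although the effects of buffer and pH have not been separated. Change both conditions before concentrating anything.

1. Prepare Span 60, cholesterol and Solutol at 55:35:10 by moles, and hydrate in 120 mM ammonium sulfate.
2. Sonicate and extrude now, since sizing later can spill cargo.
3. Just before loading, exchange into 0.1 M Tris, pH 9.0.
4. Add 100 µL of 1 mg/mL doxorubicin in saline to 900 µL of vesicles, starting with about 1 mg of membrane material.
5. Leave the tube unstirred in the dark at room temperature. Sample at 15, 30 and 60 minutes, because uptake can peak and then decline.
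6. Save part of each sample whole and promptly pellet the rest at 4 °C. Dilute suspension and supernatant equally in 1:1 isopropanol and Tris, and read at 482 nm against matched standards.
7. Calculate percent entrapment as 100 × (1 − supernatant concentration/total concentration).

Include vesicles with Tris on both sides, since a substantial share of uptake needs no gradient. Alkali can also precipitate or degrade doxorubicin, so spin a tube without vesicles and compare total drug before and after incubation.

Expect to entrap about half to two thirds of the drug. Remove the remainder and move into your injection buffer, or free doxorubicin will confuse your images. The evidence for these conditions is limited, so heat one aliquot alongside your first batch to check the difference.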